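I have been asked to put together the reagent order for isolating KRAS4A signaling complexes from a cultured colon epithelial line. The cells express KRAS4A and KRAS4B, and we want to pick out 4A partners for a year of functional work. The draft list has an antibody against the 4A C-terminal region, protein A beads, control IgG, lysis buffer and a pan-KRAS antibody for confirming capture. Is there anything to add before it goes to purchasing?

The capture antibody targets the short stretch that distinguishes 4A from 4B, yet nothing on this list can distinguish them in the eluate. Pan-KRAS will give a band for either.

That gap matters. The tail antibody ab18529, marketed for LAMP2B, pulls substantial LAMP2A out of human lysates, and LAMP2A's partners appear faintly alongside. I can't assume the same of a KRAS4A antibody, but I don't want to spend a year on proteins assigned by a product label.

My key addition is a KRAS4B-specific antibody validated for blotting, plus one suitable for precipitation if it can't do both. Our pilot will compare anti-4A, anti-4B and matched IgG on equal lysate portions, with input and eluates probed for 4B and our candidates. Any 4B above IgG in the 4A eluate will put shared partners on hold. We would then try cells lacking only 4B, after verifying that 4A and the candidates survive the change.

I'll order the 4B reagents and a small vial of anti-4A now, and hold the bulk purchase until the pilot is read.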